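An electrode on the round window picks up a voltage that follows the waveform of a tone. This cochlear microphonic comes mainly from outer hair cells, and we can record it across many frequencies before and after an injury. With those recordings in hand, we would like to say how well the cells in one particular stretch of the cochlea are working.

Because the electrode pools many cells, we need a way to select some. Present a 30 dB SPL probe, then add a 55 dB SPL suppressor from another speaker to saturate cells near the suppressor's place. At the probe frequency, take the complex response without the suppressor minus the response with it. This is the residual.

Tone spacing matters most. Nearly equal frequencies select the probe's peak, where adjacent cells respond at very different phases and mostly cancel each other. At 4 kHz in chinchillas, about an eighth of the probe-alone amplitude remains, or 18 dB less, even when the spectrum visibly ripples.

Instead, tune the suppressor to the stretch you care about and divide its frequency by 2.1 to get the probe. The selected currents now reinforce one another, giving a residual about 8 dB down that needs a tenth as much averaging. Sweep the pair together, and plot injury-related changes against suppressor frequency, because that identifies the place.

The evidence is slim and excludes apical damage, so check your map against compound action potential threshold shifts.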